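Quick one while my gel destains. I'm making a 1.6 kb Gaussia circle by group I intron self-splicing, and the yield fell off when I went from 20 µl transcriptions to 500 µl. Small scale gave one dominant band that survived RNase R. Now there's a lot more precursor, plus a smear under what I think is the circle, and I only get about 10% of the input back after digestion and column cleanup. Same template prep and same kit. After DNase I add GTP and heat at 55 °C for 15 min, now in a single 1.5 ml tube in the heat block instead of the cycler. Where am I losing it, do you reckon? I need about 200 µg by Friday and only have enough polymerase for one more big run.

My bet is the heating step. A 500 µl volume warms slowly in a block, leaving precursor unspliced, and cools slowly, giving magnesium longer to nick the RNA. RNase R then removes both. Go back to 20 to 50 µl aliquots in the cycler with 2 mM GTP, 55 °C for 8 to 15 min, then ice.

Next, check column capacity, since some hold only 10 to 50 µg. Split across columns or precipitate with LiCl. If the transcription turned cloudy, magnesium pyrophosphate may also have depleted the magnesium needed for splicing.

Before spending the polymerase, clean up some undigested leftovers, heat in water at 70 °C for 3 min, and chill. Resplice in the cycler in 50 mM Tris pH 7.5, 10 mM MgCl2 and 2 mM GTP for 8 min. Run before and after samples on a gel. If precursor converts, rescue the rest. If the smear predates any heating, suspect RNase and replace your reagents.

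Run the last transcription as aliquots too, with pyrophosphatase if the kit lacks it. Pilot RNase R on 5 µg, since overdigestion costs circle, measure recovery on both sides of the column, and keep half undigested until you're happy. Even 10% of a 2 mg transcription meets your target, so Friday looks realistic.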